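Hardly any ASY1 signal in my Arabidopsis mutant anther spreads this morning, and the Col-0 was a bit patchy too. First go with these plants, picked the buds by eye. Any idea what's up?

My first guess is bud stage. ASY1 is brightest on leptotene and zygotene axes and fades as chromosomes synapse, so buds picked by eye can easily miss it. With Col-0 patchy too, I wouldn't call it a phenotype yet.

Check DAPI on today's slides, looking for large meiocyte nuclei with thin threads:

- If you mostly see somatic cells, tetrads or microspores, it's staging. Measure buds and take roughly 0.3 to 0.5 mm, avoiding yellow anthers. Squash one anther to stage each bud and spread the rest. Calibrate the mutant separately, as its bud size may differ.
- If early meiocytes are present but unstained and covered in cytoplasm, antibody access is likely poor. Digest a little longer and tap the anthers out more thoroughly. Acid-fixed spreads also need microwave citrate retrieval.
- If clean, early meiocytes stain in some areas only, suspect drying or uneven coverage. Incubate under Parafilm in a humid box overnight at 4°C. If they're uniformly weak, try a fresh antibody aliquot at twice the concentration.

Next time, process both genotypes together from healthy primary inflorescences, and co-stain with ZYP1 or REC8 to identify meiocytes independently. If Col-0 still fails, borrow an antibody aliquot that's known to work. If Col-0 is consistently bright while stage-matched, REC8-positive mutant cells lack ASY1, you may well have a real axis defect.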